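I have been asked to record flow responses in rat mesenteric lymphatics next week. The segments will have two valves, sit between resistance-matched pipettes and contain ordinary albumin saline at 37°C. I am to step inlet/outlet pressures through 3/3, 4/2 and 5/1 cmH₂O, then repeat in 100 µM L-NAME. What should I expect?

Changing distension is the obvious worry, but matched pipettes and symmetrical steps hold midpoint pressure near 3 cmH₂O.

I am also relying on a modest, customary stimulus, which can make a weak responder look inert. Yeast with partly restored wall chitin, for example, can look wholly resistant to the dye calcofluor on rich medium. That trap requires a preparation left below threshold. It catches segments with three or four valves, probably through low shear, and they usually need help such as 1 mM luminal L-arginine, which in turn often defeats L-NAME.

Mine have two valves, and most such segments respond in plain albumin saline. I expect frequency to fall to roughly half on average, with an occasional nonresponder. I will run the steps as written, two minutes each, and allow recovery at 3/3. After 20–30 minutes in L-NAME I will repeat them, expecting less inhibition if it depends on nitric oxide.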